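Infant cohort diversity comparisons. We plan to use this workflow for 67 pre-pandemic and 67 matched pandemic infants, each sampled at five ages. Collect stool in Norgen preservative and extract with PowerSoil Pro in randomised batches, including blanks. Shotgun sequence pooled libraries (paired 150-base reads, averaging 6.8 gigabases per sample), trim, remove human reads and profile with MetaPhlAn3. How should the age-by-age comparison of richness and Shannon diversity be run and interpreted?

Calculate species richness and Shannon diversity from the MetaPhlAn3 profiles, compare the cohorts at each age with the matching preserved, and correct for testing five ages. A difference that survives can be read as a real difference in gut diversity between the cohorts at that age.

Use the same database and detection threshold throughout, and inspect the blanks for contaminants first. With individually matched infants, use a paired Wilcoxon signed-rank test at each age and apply Holm correction for each metric. For adjusted estimates, fit a mixed model with cohort, categorical age and their interaction, with random effects for infant and matched pair. Include relevant covariates not already matched, such as delivery mode, feeding and antibiotics. Report differences with confidence intervals, and use the interaction to judge whether the gap changes with age.

Deeper sequencing finds more rare species, so could unequal depth create a cohort difference? One cohort would have to receive systematically fewer microbial reads, in a range where detection still rises steeply. Here, 6.8 gigabases is about 23 million read pairs, so a species making up 0.01% of the DNA contributes roughly 2,000 pairs, generally enough for marker detection. Infant communities are fairly simple, and ordinary depth variation affects only their rarest members. Shannon diversity gives those species almost no weight. Both cohorts also share the preservative, kit, randomised batches and pooled sequencing, so depth variation should add a little scatter to richness without favouring either. Report post-filtering read counts and exclude failed libraries as usual.

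Lower richness means fewer detectable species, while lower Shannon diversity with similar richness means stronger dominance by a few. Expect both to rise with age, especially after weaning. Because the cohorts were born in different periods, describe any difference as associated with the pandemic period, without assigning it to a particular behaviour.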